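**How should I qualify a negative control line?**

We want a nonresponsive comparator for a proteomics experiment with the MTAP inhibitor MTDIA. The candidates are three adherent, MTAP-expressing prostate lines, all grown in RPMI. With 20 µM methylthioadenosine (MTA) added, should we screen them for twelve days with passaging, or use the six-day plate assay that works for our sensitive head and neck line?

**Best answer**

You're selecting for the absence of a response, and a test timed for a fast responder will put slow ones in that category too. Impaired bacteria-bursting enzymes show this well: they do nothing visible during a run suited to the normal enzyme, then clear the suspension later.

Your candidates could be in just such a lag on day 6. You might then compare two sensitive lines and present their protein differences as markers of resistance.

Take the twelve-day route. A prostate line unmoved at six days can have a nanomolar IC50 at twelve, possibly after a spell of compensating with extra MTAP. Titrate from about 1 nM, include MTA-only controls, and supply fresh medium, inhibitor and MTA every two days. Count and passage on days 4, 8 and 12 so that controls keep growing, and go longer if the IC50 is still declining. Accept a comparator only if its curve is flat for the whole course.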